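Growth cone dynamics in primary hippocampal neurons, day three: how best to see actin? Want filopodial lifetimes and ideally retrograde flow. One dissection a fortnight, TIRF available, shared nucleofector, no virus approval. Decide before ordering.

I'd order a Lifeact-mNeonGreen or Lifeact-EGFP plasmid, prepared endotoxin-free, and nucleofect on dissection day. Use 1 to 3 µg per million or so cells, and plate on polylysine-coated glass. Keep some untransfected neurons for morphology comparisons and backup.

On day three, choose dim cells, since high expression alters actin dynamics. Image by TIRF at 37°C every one to two seconds for five to ten minutes, and measure flow from kymographs. Use a slightly oblique angle so lifting filopodia aren't scored as retracting.

If flow is hard to see, very low EGFP-actin expression gives trackable speckles, so get that plasmid too. If the nucleofector is unavailable, lipofect on day one or two, accepting fewer labelled cells. Skip SiR-actin, which labels dynamic filopodia poorly and can stabilise them.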